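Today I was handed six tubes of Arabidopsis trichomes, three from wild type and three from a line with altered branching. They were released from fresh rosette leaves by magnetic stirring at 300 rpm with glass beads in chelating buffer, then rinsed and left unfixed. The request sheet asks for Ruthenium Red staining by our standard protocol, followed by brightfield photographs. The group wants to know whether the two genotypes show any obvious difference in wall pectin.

Does the gentle stirring mean I need a longer incubation? It would if I were using Toluidine Blue O. With that dye, stirred trichomes are mostly clear or faint at 5 minutes and need about an hour, whereas vortexed ones colour within minutes. Intact cells probably admit it slowly, so an early reading can look like missing pectin.

The sheet specifies Ruthenium Red, though, and the release method has no visible effect on that stain. That is why it serves as an independent check when Toluidine Blue O looks pale. The evidence is only qualitative, but it gives me no reason to change our protocol.

I will stain all six tubes together at our usual concentration and for our usual time, mount them in aqueous liquid, and keep the illumination and exposure constant. I will assess whole trichomes, including pale ones, and ignore adhering clumps, which are probably leaf debris. If one genotype is consistently paler across its three preparations, I can report that as a likely difference in stainable pectin.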